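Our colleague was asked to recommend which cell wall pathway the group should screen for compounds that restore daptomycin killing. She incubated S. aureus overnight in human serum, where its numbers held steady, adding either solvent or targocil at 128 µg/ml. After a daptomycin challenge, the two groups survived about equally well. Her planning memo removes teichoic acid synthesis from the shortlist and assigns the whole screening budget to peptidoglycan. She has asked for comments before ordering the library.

The memo needs evidence that wall teichoic acid (WTA) stopped accumulating. Targocil inhibits the exporter TarG and is potent in broth, yet D-alanylated WTA can still rise in serum at this dose. Equal survival may simply mean that both groups built up the polymer. The budget should wait for the following experiment.

1. Using one serum batch, set up 16-hour incubations with solvent, tarocin A1 at 64 µg/ml, or tunicamycin at 128 µg/ml, each present from the start. These two drugs inhibit TarO, the first enzyme, and can prevent the rise. Both are needed because tunicamycin can also inhibit peptidoglycan synthesis. Keep a targocil culture for comparison, and grow exponential broth cells as the baseline.
2. Plate before and after incubation to confirm that the doses are sublethal. Steady counts cannot demonstrate drug activity, since untreated cells do not multiply either.
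3. Extract WTA from equal numbers of cells. Measure polymer by native polyacrylamide electrophoresis with alcian blue, and measure D-alanine enzymatically in those same extracts.
4. Calculate (inhibitor − broth)/(serum − broth) for each measurement. Zero means the rise was prevented, and one means it was untouched. Unless the value is near zero, change the dose or drug before reading survival. This step matters most, particularly as the starting doses rest on limited work in one strain background.
5. Challenge all groups with daptomycin in serum, including the broth cells, so that protein binding is equal.
6. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation, and add a sublethal fosfomycin group to test its contribution.

Her choice may well prove right. If tolerance survives both verified TarO blocks but falls when peptidoglycan accumulation is prevented, she can justify it. The memo should then say that the additional WTA is dispensable, because the polymer made before serum exposure remains in place.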